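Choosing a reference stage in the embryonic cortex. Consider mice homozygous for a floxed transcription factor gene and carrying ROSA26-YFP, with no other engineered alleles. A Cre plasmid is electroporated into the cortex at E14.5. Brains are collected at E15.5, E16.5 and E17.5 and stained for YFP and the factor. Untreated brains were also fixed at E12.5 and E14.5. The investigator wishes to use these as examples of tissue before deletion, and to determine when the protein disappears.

Both untreated stages are valid references. Early samples become suspect when an inherited driver acts before its published date: AMH-Cre, cited at E14–15, can label essentially all Sertoli cells by E12.5. Results for that driver are mixed between labs, so its users should check earlier stages themselves. Here, Cre first enters the tissue at E14.5, and nothing younger needs collecting. Confirm that untreated brains lack YFP, score the fraction of YFP-positive cells without the protein at each later stage against age-matched controls, and report loss as an interval between collections.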